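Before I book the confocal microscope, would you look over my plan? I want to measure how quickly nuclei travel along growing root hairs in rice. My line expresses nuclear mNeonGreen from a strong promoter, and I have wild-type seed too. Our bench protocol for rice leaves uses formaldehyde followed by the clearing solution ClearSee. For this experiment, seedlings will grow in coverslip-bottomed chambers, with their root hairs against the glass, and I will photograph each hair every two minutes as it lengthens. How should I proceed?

Most people would simply put the chamber on the microscope and start recording, and that is right here. Nuclear mNeonGreen does become barely detectable in the inner photosynthetic tissue of rice leaf blades after formaldehyde fixation and ClearSee clearing. Your root hairs, however, will be alive throughout and will meet neither solution, so that loss cannot enter your measurement. Set the background with wild type as usual, and keep the laser power low. Record the series, mark each nucleus in successive frames, and divide the distance travelled by the elapsed time.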